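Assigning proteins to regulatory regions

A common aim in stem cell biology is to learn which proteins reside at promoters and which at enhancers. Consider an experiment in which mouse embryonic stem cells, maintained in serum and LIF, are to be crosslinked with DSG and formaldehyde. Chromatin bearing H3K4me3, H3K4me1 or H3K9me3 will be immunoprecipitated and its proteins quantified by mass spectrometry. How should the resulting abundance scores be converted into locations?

The strongest mark usually identifies the location, but it can misplace PRC2. This promoter-bound Polycomb complex scores almost equally with both H3K4 marks, and a slight tilt toward H3K4me1 produces a false enhancer assignment.

Identify all Polycomb subunits by name, and tabulate every protein's H3K4me3/H3K4me1 ratio. Confirm in each replicate that Polr2a and Esrrb separate as promoter and enhancer binders. Unless PRC2 distinctly favours H3K4me3, locate it by ChIP-seq, withholding any enhancer assignment that cannot be checked. For other proteins, retain well-separated calls and classify near ties as ambiguous until ChIP-seq resolves them.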